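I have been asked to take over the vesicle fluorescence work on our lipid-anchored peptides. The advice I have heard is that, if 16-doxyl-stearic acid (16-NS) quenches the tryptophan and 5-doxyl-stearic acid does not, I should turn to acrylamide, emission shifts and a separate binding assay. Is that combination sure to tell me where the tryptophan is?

No. It will tell me about water exposure and membrane interaction, but it supplies no depth. The exposure readouts average bound and free peptide, and the binding assay does not give their proportions.

It is still the right approach. With POPC, lipid-tagged, self-assembling, PEG-linked VIKI peptides show 16-NS-only quenching while their tryptophan remains at least partly exposed. In other constructs, I should take that pattern as proving neither burial nor exposure.

I will titrate acrylamide into 5 μM peptide, tagged and untagged, with and without 0.5 mM POPC, exciting at 290 nm and fitting I0/I = 1 + Ksv[Q]. Next come emission centers of mass, at 10 μM peptide in 2 μM dodecyl maltoside, with and without 2 mM POPC. Should these disagree, I will try 16-NS without vesicles, where quenching means isolating bound peptide and remeasuring.

For binding, I want a falling di-8-ANEPPS excitation ratio (455/525 nm, emission 670 nm) against solvent and free-tag controls. I will leave depth unassigned and report a largely retained Ksv plus a red shift as at least partial exposure.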